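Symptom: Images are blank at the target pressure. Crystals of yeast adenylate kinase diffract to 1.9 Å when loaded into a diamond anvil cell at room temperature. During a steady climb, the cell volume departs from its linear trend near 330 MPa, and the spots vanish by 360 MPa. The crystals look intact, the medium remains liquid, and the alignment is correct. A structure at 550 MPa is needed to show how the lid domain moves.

Hold a fresh crystal near 240 MPa for 12–16 hours before going higher, and keep it even if its spots weaken there. Then recheck the pressure, climb to 550 MPa, and collect once the unit cell is stable. A steady climb through a conformational transition probably leaves mixed conformers that wreck lattice order, so waiting at the target may come too late. Two-thirds of the failure pressure is only a first guess, drawn from one protein. If diffraction still disappears, give another crystal a longer hold or a different holding pressure.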